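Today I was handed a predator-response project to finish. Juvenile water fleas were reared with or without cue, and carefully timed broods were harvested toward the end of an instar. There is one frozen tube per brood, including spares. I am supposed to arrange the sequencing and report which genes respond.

My first thought is to pool tubes and compare treatments, but a shared age doesn't tell me how close each brood was to molting. That can dominate expression, and if the treated broods are behind, I'll mistake premolt genes for repressed ones. Pooling would hide this forever.

So I need separate libraries and a reading of kkv and nvd1, both high in premolt, for every brood. I'll sequence everything if I can, since matching extracts by RT-qPCR beforehand is untested.

I'll color a PCA of roughly 500 highly variable genes by those markers, identify sub-stages, and compare only where both treatments have replicates, recording what I drop. The markers' first principal component, from variance-stabilized counts, gives me a phase score. Then I'll run a likelihood-ratio test of `~ phase + treatment` against `~ phase` and see how the fold changes move.

If the scores don't overlap between treatments, I can't isolate the cue. Sub-stages aren't established across clones, so if my plot shows none, everything stays in.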